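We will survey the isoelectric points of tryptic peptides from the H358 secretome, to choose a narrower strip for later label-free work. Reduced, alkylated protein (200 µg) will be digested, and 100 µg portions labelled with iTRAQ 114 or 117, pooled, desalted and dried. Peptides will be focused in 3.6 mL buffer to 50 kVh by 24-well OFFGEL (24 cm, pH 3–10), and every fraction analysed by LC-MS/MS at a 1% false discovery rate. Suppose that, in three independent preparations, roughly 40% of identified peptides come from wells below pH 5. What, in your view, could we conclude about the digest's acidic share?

Because the later work is label-free, it matters whether iTRAQ moves peptides across pH 5. The tag modifies N-termini and lysines, but replaces each amine with a basic methylpiperazine group that remains largely protonated at that pH. Acidic peptides therefore keep essentially the same charge, with isoelectric points set mainly by their carboxyl groups. Small shifts near the boundary should barely affect so broad a bin, and three preparations establish reproducibility.

We could conclude that roughly 40% of the digest's identifiable peptides, counted by sequence rather than mass, have isoelectric points below about 5. An acidic strip covering that range should capture a similar share of the unlabelled digest.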